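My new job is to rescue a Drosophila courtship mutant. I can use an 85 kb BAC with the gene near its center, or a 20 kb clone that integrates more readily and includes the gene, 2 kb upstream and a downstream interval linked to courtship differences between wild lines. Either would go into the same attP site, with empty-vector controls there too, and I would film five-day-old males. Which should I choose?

The obvious worry is that the landing site itself alters courtship, but the empty-vector controls account for that.

The small clone looks adequate mainly because it contains the place where lines differ. Yet finding what varies is no inventory of what is required, since shared elements leave no trace in a cross. My downstream interval hints at distant control, and 2 kb upstream could omit a good deal. I might get transformants quickly, see no rescue and wrongly drop the gene.

I should not size a rescue construct by a mapped interval. At one C. elegans locus, behavioral rescue takes a span of tens of kilobases, probably for far-off enhancers or freedom from silencing. For my fly gene this is only grounds for suspicion, and comparing the clones should settle it.

I will lead with the BAC, checking that it leaves at least 25–40 kb on either side. Worm arrays can assemble such spans from overlapping clones, but attP integration needs mine in one piece. I will budget extra embryos and inject the small clone in parallel. If only the BAC restores courtship, I will test a copy with my gene disrupted, then pare back each flank.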